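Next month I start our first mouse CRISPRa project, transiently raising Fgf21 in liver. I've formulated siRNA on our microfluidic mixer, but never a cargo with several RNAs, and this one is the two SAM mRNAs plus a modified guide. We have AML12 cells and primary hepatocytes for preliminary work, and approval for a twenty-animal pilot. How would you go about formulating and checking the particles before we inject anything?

I'd co-encapsulate all three RNAs, starting at 0.8:0.00625:1 by mass of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-bearing guide. Keep MPH low because excess can activate promoters without a targeting guide. Your siRNA workflow largely carries over. Use SM-102, DSPC, cholesterol and PEG-lipid at 50:10:38.5:1.5 mol%, with N/P around 6. MC3 is reasonable if already established, though often less potent for mRNA.

Premix the RNAs in 25 to 50 mM citrate or acetate, pH 4, and run at 3:1 aqueous to ethanol, around 12 mL/min. Dialyse promptly into PBS, concentrate gently and sterile filter, making 50% extra for losses.

Aim for 60 to 100 nm, PDI below 0.2 and RiboGreen encapsulation above 85%. Check endotoxin, and run extracted RNA on a fragment analyser, because RiboGreen cannot show that each species is intact. MPH will be too scarce to see reliably, so check it before mixing. If one loads poorly, formulate separately and blend.

Liver may need a different ratio, so first titrate in AML12 using separate particles. Per 100,000 cells, hold dCas9-VP64 at 80 ng and guide at 100 ng, varying MPH from 100 to 0.1 ng plus zero. Choose the lowest dose giving near-maximal separation from a matched non-targeting MS2 guide, which should stay near untreated levels. Then confirm both co-encapsulated versions in primary hepatocytes by Fgf21 qPCR and ELISA at 24 and 48 hours. Add ApoE if serum-free. Test the actual injection batch, keeping it at 4 °C for under a week.

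For the pilot, I'd use five mice each for PBS, non-targeting particles at 1 mg/kg, and active particles at 0.5 and 1 mg/kg, dosed intravenously by encapsulated RNA. Standardise feeding and bleed times, since fasting and stress raise FGF21, and measure ALT alongside it.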